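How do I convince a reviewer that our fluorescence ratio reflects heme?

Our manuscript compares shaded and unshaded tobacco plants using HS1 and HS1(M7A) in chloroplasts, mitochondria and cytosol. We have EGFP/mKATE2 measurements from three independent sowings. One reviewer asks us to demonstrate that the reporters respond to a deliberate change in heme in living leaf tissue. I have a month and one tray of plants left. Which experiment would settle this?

Most people would float leaf discs on hemin, but that could use up your plants for nothing. Without surfactant, the treated-to-mock value can sit near 1 in every compartment, cytosol included, even with a functional reporter. Limited uptake is suspected, though not proven.

You can make a stronger case by turning endogenous synthesis up and down.

First, collect leaves of matching age, as young tissue has more labile heme, especially in plastids. Distribute discs from each plant across all treatments.

Next, feed one group the heme precursor 5-aminolevulinic acid (ALA) at 0, 0.5, 1 and 2 mM in 20 mM Tris, pH 7.4. Leave them in darkness for roughly 24 hours. Treat a second group for 24 hours with gabaculine, an inhibitor of ALA production, at 0, 125, 250 and 500 µM. Go higher if the effect is weak.

Then calculate summed EGFP over summed mKATE2 per region, relative to the same reporter's mock in the same compartment. Extra heme quenches EGFP, so expect a drop with ALA and a rise with gabaculine in all three of your compartments. Adding a nuclear construct would not help, because nuclei barely react.

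Show the reviewer those opposing curves, plus a plot demonstrating that baseline ratio does not depend on expression. Let the curves decide which variant you feature, since weaker binding is not automatically better. Explain that the readings are relative and that total extractable heme need not follow them. If expression is transient, Agrobacterium adds heme to extracts too.

Not every lab sees the same behavior, so pilot this on a few discs, with hemin next to ALA. If ALA works and hemin does not, delivery is the likely obstacle. Should you try another way of supplying hemin, demand a cytosolic change against matched vehicle before saying anything about organelle import.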